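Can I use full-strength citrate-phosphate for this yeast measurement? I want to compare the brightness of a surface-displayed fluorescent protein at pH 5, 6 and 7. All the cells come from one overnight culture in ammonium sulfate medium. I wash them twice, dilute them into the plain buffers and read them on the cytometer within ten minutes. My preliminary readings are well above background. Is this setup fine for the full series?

Yes, go ahead. Strong citrate-phosphate causes trouble when yeast must grow in it near neutrality, where it prolongs lag. Growing cultures also acidify as they consume ammonium, which is why they benefit from mixed ammonium and urea with a weak buffer.

Your washed cells spend ten minutes in plain buffer, with no ammonium to consume and no need to divide. Full strength is appropriate for holding the assay pH. Check each buffer with a meter, keep exposure times equal, and subtract the signal from nonfluorescent cells at each pH.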